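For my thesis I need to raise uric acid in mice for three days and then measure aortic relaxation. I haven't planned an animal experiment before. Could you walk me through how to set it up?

I'd use potassium oxonate, which blocks the uricase that keeps mouse urate low, and measure relaxation by wire myography. Start with your supervisor and facility vet, since ethical approval and training can take months. Meanwhile, practice on surplus aortas, because beginners easily damage the endothelium.

Use C57BL/6 mice aged 8 to 12 weeks, acclimatized for a week and matched for sex. Give 300 mg/kg intraperitoneally at 10 mL/kg, freshly suspended and well mixed. The rise lasts only hours, so start with twice daily dosing and pilot a few mice, sampling at 1, 2 and 6 hours. Aim for a doubling at peak. If needed, add oral hypoxanthine at 300 mg/kg, or try 2% oxonate with 3% uric acid in the diet for steadier exposure. If you switch to gavage, repeat the pilot, since results vary between labs and three days of oral oxonate alone can leave urate near baseline four hours after dosing, at least in ICR mice.

Randomize mice to vehicle, oxonate, and oxonate plus oral allopurinol at 10 mg/kg daily. Eight to ten per group is typical, but confirm with a power calculation. Weigh them daily and stagger start dates, as you'll manage about two mice per myograph day. One to two hours after the last dose, bleed under terminal anesthesia and promptly separate chilled plasma for urate and creatinine, since kidney injury also affects vessels.

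Clean the thoracic aorta in cold Krebs buffer and mount 2 mm rings at 37 °C, bubbled with 95% oxygen and 5% carbon dioxide. Equilibrate for an hour at 5 to 10 mN, check contraction with 60 mM KCl, and wash. Preconstrict with phenylephrine to about 70% of maximum, then add acetylcholine cumulatively from 1 nM to 10 µM. Healthy controls should relax by roughly 70% or more. Wash and repeat with sodium nitroprusside to test the smooth muscle itself.

Analyze blind, averaging rings so each mouse counts once. Three days may produce only a small effect, and rescue by allopurinol won't prove urate caused it, because the drug also reduces oxidant production.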